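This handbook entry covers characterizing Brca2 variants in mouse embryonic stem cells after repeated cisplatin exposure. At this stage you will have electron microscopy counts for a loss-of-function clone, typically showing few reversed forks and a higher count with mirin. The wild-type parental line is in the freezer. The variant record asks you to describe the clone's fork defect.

Entering "degradation" now could blame destruction for reversed forks that rarely formed. Mirin also suppresses detectable gaps and may, though this is unproven, divert repriming forks into reversal.

1. Run treatment-matched DNA fibers with and without mirin, because tract shortening independently reveals extensive degradation.
2. Count reversal in parental cells after single and repeated exposure, omitting mirin, because protected forks reveal changes in formation.
3. Score internal daughter-arm gaps, because repriming leaves them behind.
4. Record degradation if mirin rescues shortened tracts too. Favor suppressed formation if tracts stay intact, gaps increase and parental reversal falls.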